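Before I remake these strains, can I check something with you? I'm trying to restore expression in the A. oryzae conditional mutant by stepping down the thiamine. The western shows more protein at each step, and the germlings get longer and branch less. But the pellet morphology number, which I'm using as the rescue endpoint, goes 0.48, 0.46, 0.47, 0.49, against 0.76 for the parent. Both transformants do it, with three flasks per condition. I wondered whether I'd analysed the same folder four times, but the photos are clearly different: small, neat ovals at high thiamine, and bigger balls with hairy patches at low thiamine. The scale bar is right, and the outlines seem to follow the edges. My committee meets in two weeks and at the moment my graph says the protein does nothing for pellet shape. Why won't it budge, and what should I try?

Don't remake the strains. Most likely your pellets are recovering, and two changes are cancelling within the score. Morphology number rewards both roundness and solidity, and ignores size itself. Uniformly stunted hyphae give a smooth outline. When normal hyphae return in patches, solidity falls and can cancel the gain in roundness.

1. Plot aspect ratio, solidity and diameter separately from your existing measurements, using flask means and including the parent. I expect aspect ratio and solidity both to fall as thiamine drops, while diameter rises. That would confirm the cancellation this afternoon.
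2. If those are flat too, check which objects were counted. Numerous fragments can swamp the average, so apply one size cutoff throughout and exclude touching pellets.
3. Check the hairy patches under the microscope, since damage also lowers solidity. Long, intact hyphae branching like the parent's indicate recovery. If so, leave solidity out and rank doses by closeness to the parent in diameter, aspect ratio and percentage of fungal area in pellets.
4. Then ask why the outgrowth is patchy. Expression may still differ from the parent's, so compare them on one blot if your antibody allows, using pellets harvested at imaging time. If it is low, add a thiamine-free condition with washed conidia raised without thiamine, since carryover can maintain repression. If it overshoots, try intermediate doses. Include the parent at matching thiamine levels.

For the committee, show the western, germling data, representative photographs and separate shape measurements beside the original score. If the components move as expected, you can say that restoring the protein makes pellets larger and rounder, a partial rescue that the score hides.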